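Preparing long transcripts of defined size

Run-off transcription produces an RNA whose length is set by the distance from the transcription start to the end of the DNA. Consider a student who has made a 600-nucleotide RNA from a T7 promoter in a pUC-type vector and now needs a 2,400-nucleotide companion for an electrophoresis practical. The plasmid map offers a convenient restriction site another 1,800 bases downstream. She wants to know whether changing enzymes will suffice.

The answer depends on what lies between the two sites. The vector's replication origin can behave as an unmarked T7 terminator, ending around half the transcripts that enter it. Measure from the transcription start, in the direction of synthesis, to the beginning of the origin, and regard that as the available length. If it is 1,000 bases, the student must add at least 1,400 bases of insert and cut before the origin, or choose an origin-free template. Other origins and the reverse orientation need separate testing, and any new template deserves a trial on a denaturing gel.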